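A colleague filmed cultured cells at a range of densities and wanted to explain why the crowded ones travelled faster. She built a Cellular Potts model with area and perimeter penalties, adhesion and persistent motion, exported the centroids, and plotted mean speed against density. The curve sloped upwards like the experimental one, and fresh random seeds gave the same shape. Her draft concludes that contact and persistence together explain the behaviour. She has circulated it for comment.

Curves like this come from averaging the positions of pixels that share a label. Area and perimeter penalties do not require those pixels to touch. When a propelled cell meets a crowd, it can break apart and filter through cells that ought to stop it, while its centroid traces an ordinary path. This can inflate speed enough to turn a slowdown into a speed-up. Every seed obeys the same rules, so replication offers no protection.

The draft therefore needs two checks before anything else. First, replay the dense runs with a separate colour for each cell. Count each label's connected components, joining pieces across periodic edges, and plot the fraction of cells with more than one component against density. Second, and most decisively, repeat every density with a connectivity constraint as the only change.

The constraint rejects some moves, so verify that lone cells still migrate realistically and recalibrate if they do not. The parameter range of the artefact is not established, which makes it worth repeating the comparison over plausible propulsion strengths and contact energies. An increase that vanishes with the fragments should be treated as an artefact. One that survives can be traced by deleting model ingredients in turn.

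She should then strengthen the comparison with her films. Use observed field densities, drop the equilibration period, and measure displacement over about 50 Monte Carlo steps to suppress jitter. From unit movement directions e, calculate C(τ) = ⟨e(t)·e(t+τ)⟩, fit φ·exp(−τ/τp) without lag zero, and examine the fit. Speed that rises without the persistence time τp is a further warning. Compare clustering and neighbour alignment as well.

For now, the conclusion is unsupported. Even a match with intact cells would show only that the proposed mechanism is sufficient.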